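When does a label stop telling you where you put it? Injected cells can be followed in a scanner by loading them with radioactive metal. Those that die release the metal, which settles in bone, so the scan credits the skeleton with cells that never arrived.

Certain protein probes attach through a bond that free thiol groups can attack. The probe then passes from its target to a partner subunit, which looks like a target too. Both labels remain detectable after changing address.

Exercise.

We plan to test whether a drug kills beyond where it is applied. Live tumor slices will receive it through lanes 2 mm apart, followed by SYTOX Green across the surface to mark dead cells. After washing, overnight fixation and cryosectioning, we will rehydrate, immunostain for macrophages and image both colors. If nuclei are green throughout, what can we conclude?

Solution. Death is being inferred from a label read several steps after it was applied. Any label still able to move can mark new sites in that interval. SYTOX Green corresponds to the metal or probe, and cells that survived the drug to the bone or partner subunit. Killing would look more extensive than it was, so uniform green cannot establish action at a distance.

In tumor slices, this dye can stay localized through fixation and cutting, then spread to all nuclei on wetting, probably because leftover dye enters cells that are now all permeable.

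Air-dry the sections in the dark and image them without buffer, mountant or coverslip. Then immunostain, align the two images by edges and holes, and score death from the dry image only, comparing drug lanes with vehicle lanes.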